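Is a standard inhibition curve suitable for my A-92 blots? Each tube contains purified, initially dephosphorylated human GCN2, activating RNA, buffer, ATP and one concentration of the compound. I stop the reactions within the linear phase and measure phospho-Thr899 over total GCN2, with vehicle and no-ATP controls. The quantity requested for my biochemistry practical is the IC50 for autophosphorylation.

Rejecting Thr899 here would throw away the very reaction you were asked to measure. Normalize to your controls, fit the usual curve and report an autophosphorylation IC50, provided the data span half inhibition.

Trouble arises when Thr899 stands in for eIF2α phosphorylation in cells, which A-92 may block first. There, you would choose the lowest dose preventing induced Ser51 phosphorylation without raising it in unstressed cells, and check against a knockout because labs' findings conflict. Your tubes contain neither cells nor eIF2α, so proceed as planned.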